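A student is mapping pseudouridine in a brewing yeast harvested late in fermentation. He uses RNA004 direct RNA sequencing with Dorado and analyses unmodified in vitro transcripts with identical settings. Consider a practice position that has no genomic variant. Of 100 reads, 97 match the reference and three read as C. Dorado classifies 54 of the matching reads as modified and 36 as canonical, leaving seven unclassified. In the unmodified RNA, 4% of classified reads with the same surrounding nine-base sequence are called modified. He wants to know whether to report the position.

**Question 1. Do so few C reads argue against pseudouridine?**

They do not. Frequent U-to-C errors were characteristic of RNA002, whereas RNA004 often reads even a fully modified site almost entirely as U. Demanding those errors would lose real sites.

**Question 2. How should he score the position?**

He should use only reference-matching, classified reads, giving 54 + 36 = 90, above the minimum of 20. The C reads are excluded because such reads can come from variants or mismapping. Subtracting the false-positive rate for the same centred 9-mer from the modified fraction gives 54/90 − 0.04 = 0.56. This clears the 20% cutoff, so he keeps the site and ranks it at 56%.

**Question 3. Can he claim high confidence?**

He first needs independent support, such as chemical mapping in the same yeast. A repeat run is insufficient. He should also look for low-complexity sequence or another putative modification within five bases. Because labs disagree and partial occupancy is poorly validated, he should check this context with matched modified and unmodified oligonucleotides.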